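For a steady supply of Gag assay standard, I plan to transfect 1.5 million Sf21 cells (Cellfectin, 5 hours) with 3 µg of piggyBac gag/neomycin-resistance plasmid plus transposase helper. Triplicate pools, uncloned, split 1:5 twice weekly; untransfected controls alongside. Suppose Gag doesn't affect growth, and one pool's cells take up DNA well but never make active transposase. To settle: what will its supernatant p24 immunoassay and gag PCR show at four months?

Without transposase, expect an early burst of Gag that fades, leaving this pool looking like the untransfected controls.

Could free plasmid circles keep both assays positive and mimic integration? Three micrograms is roughly 3 × 10¹¹ copies. Four months gives about 35 splits at 1:5, a dilution of roughly 10²⁴, so even perfect uptake with no degradation would leave less than one copy after about two months. Persistence would require replication almost every cell cycle, and an ordinary piggyBac plasmid has no means of maintaining itself in Sf21 cells.

A small minority of cells may integrate the plasmid randomly. G418 would enrich these and could give a positive pool, but the plan includes no selection, and with Gag neutral for growth they will stay rare.

The expected loss therefore holds. At four months, p24 should be at or near background, and gag PCR should be negative or show only a trace from rare integrants. Free circles will be long gone, and this pool will not supply a usable standard.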